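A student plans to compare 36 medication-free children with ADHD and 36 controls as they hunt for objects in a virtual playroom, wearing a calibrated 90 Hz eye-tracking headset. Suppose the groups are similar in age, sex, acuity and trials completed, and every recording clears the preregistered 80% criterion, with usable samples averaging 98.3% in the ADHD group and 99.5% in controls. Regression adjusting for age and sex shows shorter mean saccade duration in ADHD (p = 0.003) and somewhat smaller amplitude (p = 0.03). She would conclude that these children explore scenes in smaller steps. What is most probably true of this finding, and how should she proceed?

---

The natural reading is that shorter, smaller saccades mean smaller exploratory steps, since duration rises with amplitude. Age, acuity and trial count are matched, and nobody is medicated, so I can set those aside. But could I get these numbers if the children's real gaze steps were identical?

Both groups look excellent at 98.3% and 99.5% usable samples. Turned around, though, that is 1.7% against 0.5% missing, more than three times the loss in ADHD, and an 80% criterion does nothing to equalize it. If the loss consists of a few cleanly removed blinks, it may be harmless. If it consists of brief dropouts from fidgeting and headset slippage, it could touch many events, especially if tracking fails during fast movements.

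At 90 Hz, samples are 11 ms apart, so a typical saccade spans only three to five. One lost sample can truncate or split it, while noise around gaps can create tiny false saccades. Both would lower mean duration and amplitude, and adjusting for age and sex would fix neither. With truly smaller steps, I would also expect amplitude to show the clearer effect, because duration changes less than proportionally and is coarsely measured. Here duration leads, although comparing p values gives me only a hint.

I think the finding is more likely than not an artefact of unequal tracking quality, and she should hold back the exploration claim. She should insert the ADHD recordings' gap patterns and noise into the control recordings, preserving their timing relative to eye movements, and rerun the same detector to see whether the difference appears. She should then measure step size between stable fixations in combined head and eye coordinates, away from gaps and adjusting for each child's data loss. I expect the effect to shrink substantially, and would report smaller steps only if it survives.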